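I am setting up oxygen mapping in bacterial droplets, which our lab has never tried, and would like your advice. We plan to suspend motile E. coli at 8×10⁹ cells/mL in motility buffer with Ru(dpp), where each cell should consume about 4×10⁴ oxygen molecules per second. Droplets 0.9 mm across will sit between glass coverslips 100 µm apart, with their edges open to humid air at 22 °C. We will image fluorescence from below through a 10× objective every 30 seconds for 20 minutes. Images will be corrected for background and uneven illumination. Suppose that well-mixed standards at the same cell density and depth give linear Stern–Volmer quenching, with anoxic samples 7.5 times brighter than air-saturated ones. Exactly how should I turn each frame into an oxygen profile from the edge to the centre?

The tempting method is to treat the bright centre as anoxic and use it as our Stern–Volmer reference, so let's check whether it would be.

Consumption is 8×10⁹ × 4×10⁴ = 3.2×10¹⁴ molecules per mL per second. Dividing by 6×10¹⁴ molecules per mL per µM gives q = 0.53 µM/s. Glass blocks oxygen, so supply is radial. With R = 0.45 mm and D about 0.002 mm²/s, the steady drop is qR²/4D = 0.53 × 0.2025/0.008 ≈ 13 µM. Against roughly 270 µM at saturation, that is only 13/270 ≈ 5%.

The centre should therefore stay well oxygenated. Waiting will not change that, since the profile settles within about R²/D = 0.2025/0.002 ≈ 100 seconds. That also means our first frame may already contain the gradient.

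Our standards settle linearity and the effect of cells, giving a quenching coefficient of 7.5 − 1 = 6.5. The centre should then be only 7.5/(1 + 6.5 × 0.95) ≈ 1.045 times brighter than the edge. What should serve as our reference for so small a difference? The edge is convenient, but our estimate gives only the drop within the liquid. Any resistance to transfer across the interface would hold the edge itself below saturation, so we should use the air-saturated standard, imaged with identical settings in the same session.

For each corrected frame, we fit the droplet outline and average in concentric 10 µm rings all the way to the centre, omitting only those visibly distorted by the meniscus. We divide each ring's intensity by that of the standard to get F, calculate C/Cair = (7.5/F − 1)/6.5, and plot this against distance from the edge. Multiplying by 270 µM gives concentration. With oxygen plentiful everywhere, the cells should keep swimming and stay suspended, so our well-mixed calibration should apply throughout.

As one precaution, we should image a matching non-respiring droplet on the same schedule and divide out any radial pattern or bleaching it shows. We expect a shallow, steady bowl with the centre about 5% below the edge. We can be confident that it is far from anoxic, but less sure of resolving its exact shape.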